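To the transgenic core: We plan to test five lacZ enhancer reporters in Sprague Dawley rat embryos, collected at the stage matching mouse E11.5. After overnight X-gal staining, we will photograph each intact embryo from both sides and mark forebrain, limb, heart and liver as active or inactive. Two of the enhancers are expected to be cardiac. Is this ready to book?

Thanks for the outline. Your scoring sheet treats four organs as equally easy to see, although one has a colour of its own and is pressed against another. When a dye is judged from outside a specimen, background colour can disguise it, and whatever shows through may be credited to the structure next door.

Here the awkward organ is the blood-rich liver, directly beneath the heart. In E11.5 mice, whole-mount scoring can miss liver staining even in embryos that look unambiguous, probably because of that colour and position. Rats share the anatomy, so I suspect that your cardiac enhancers could be marked inactive in a liver where they work. That is an extrapolation, which sections should settle.

Please add histology for all five before calling any liver inactive, starting with the heart positives. Write "no xylene" on the booking, since it can dissolve the blue product. We would start from the mouse schedule: from 70% ethanol through 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes each. We will check that the stain you photographed has survived, and examine 5 µm sections through heart and liver beside a nontransgenic control. Count a liver as positive when blue lies within its cells on at least two sections.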